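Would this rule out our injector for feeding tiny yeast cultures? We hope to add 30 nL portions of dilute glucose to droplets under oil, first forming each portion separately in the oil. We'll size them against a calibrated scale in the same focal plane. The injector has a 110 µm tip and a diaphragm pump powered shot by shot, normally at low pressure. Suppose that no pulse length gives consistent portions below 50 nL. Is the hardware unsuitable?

Best answer: A magnification error would be the usual suspicion, but your in-plane scale takes care of that.

The weakness is that you would vary only the duration of an effort that must first mount high enough to have any effect. If it mounts slowly, brief efforts tend to be hit-or-miss and dependable ones overshoot. Your pump is probably slow to overcome interfacial tension at its low setting, so you could discard usable equipment.

You couldn't conclude that without trying maximum pressure. Combined with pulses of 10 ms or less, it gives about 25 nL from such a tip, roughly half the low-pressure minimum. Load the glucose solution, leave out any restrictor, and start at full pressure and 10 ms. Measure replicate drops while adjusting the pulse in 1–2 ms steps, lengthening it if they are too small and shortening it if they are too large, then choose the stable duration closest to 30 nL and check it again before feeding.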